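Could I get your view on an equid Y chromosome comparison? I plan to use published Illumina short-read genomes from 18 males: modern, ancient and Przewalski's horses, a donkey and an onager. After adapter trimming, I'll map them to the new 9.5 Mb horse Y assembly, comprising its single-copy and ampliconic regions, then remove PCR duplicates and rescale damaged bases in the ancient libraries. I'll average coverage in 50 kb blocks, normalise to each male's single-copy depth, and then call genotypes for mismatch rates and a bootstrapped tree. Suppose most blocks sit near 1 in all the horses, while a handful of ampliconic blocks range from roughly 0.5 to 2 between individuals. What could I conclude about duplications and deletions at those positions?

Let's imagine we report a deletion at one block and it proves wrong, even though single-copy depth looked perfect. Working backwards, normalisation corrected sequencing depth, duplicate removal handled PCR, and rescaling handled damage. None checked whether a read came from the place where we mapped it.

Amplicon copies are often nearly identical over lengths far exceeding a short read, so the mapper scatters reads among them. Let's draw four reference copies and delete two in one horse. All four now read about 0.5, including the two still present. If we instead add four copies at one site, all four read about 2. Filtering on mapping quality discards most of that evidence, especially in short ancient fragments. This is the expected behaviour in amplicons, and the well-behaved single-copy blocks cannot test it.

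We also have only the Y in our reference, although the reads come from whole genomes. X-linked or autosomal relatives of a Y repeat have nowhere else to go. One similar autosomal copy, being diploid, can contribute twice the single-copy Y depth over the matching stretch. It must cover much of a block, or be highly repeated, to explain our range, but that is plausible for a handful of repeat-rich blocks. Differences in read length between libraries would also change how much gets misplaced.

So we cannot conclude that those particular positions are duplicated or deleted. We have candidate differences in the total copy number of repeat families, without knowing which copies changed or where extra ones lie. We should remap to the female genome plus the Y, compare at matched read lengths with GC correction, run a mare as a control, and sum depth across each family. Digital PCR can confirm totals, while locating changes needs copy-specific markers or long reads. We should also restrict the mismatch rates and tree to single-copy sequence, since differences between copies will masquerade as variants.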